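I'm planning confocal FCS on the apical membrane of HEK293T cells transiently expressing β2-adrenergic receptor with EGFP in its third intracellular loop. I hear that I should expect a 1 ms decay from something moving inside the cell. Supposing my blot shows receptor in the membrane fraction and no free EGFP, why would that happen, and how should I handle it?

Your focus reaches into the cytoplasm, where diffusing fluorescent material produces that blinking-like decay even with a clean blot. Intact receptor on transport vesicles is a likely source, but that is unproven, and soluble material remains possible.

The plan is the same either way. Fit the sum of slow 2D and fast 3D diffusion, multiplied by a photophysics term near 5 µs. Double the pinhole at unchanged power to confirm that the fast time lengthens, which blinking would barely do. Then focus into the cell to confirm that its share grows. When both hold, report fast intracellular diffusion.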